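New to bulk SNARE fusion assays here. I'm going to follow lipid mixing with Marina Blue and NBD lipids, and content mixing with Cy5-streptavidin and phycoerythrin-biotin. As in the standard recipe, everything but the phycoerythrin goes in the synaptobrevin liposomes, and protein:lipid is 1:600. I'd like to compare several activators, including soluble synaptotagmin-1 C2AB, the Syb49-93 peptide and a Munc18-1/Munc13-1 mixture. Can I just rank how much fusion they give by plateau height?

Not from one labeling scheme, because those activators respond differently when you put the probes in the opposite liposomes. With C2AB and Ca2+, both signals fall, the lipid signal dramatically. Syb49-93 normally gives plenty of lipid mixing but hardly any content mixing, and reversal lowers both. With Munc18-1, Munc13-1 C1C2BMUNC2C, NSF, αSNAP and Ca2+ all present, both signals are strong and nearly the same either way, perhaps because almost all the liposomes fuse.

So make each liposome type both ways, giving four batches, and keep size, protein content and probe loading matched. Use 0.25 mM lipid of each partner plus 5 µM unlabeled streptavidin outside, and read both signals together for every activator. Calibrate FRET against dye density in both membranes before interpreting lipid plateaus, and never accept lipid mixing alone as fusion.

Then decide activator by activator. Agreement within batch scatter, backed by content mixing, lets you continue with one calibrated orientation. If a difference returns with fresh liposomes, show both results and leave that activator out of any ranking by extent of fusion.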